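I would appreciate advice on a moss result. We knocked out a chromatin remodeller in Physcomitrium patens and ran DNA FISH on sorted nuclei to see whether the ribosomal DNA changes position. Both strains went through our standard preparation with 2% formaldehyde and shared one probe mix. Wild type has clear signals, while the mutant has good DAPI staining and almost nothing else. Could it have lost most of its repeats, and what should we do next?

Test the fixation before concluding that repeats are missing. Formaldehyde can hide an abundant target in a mutant while sparing wild type, so your control shows only that the probe works.

1. Hybridize mutant chromosome spreads prepared in three parts ethanol to one part acetic acid. Clear signal establishes that the target remains and points to your nuclear preparation.
2. Most importantly, refix both strains at 0.1%, 0.3% and 1%, changing nothing else. Stock volume equals final volume times target concentration divided by stock concentration.
3. Tally the share of intact nuclei with signal, however diffuse. Settle on one dose with sound DAPI outlines and high, similar shares in the two strains.
4. Make sure wild type keeps its familiar pattern, and look for swelling or distortion by imaging both strains before and after hybridization.
5. Measure position at that dose and state the detection rates. Do not reuse your 2% images as controls.

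Evidence for 0.1% is limited to one liverwort repeat, so let your own series set the dose for moss.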